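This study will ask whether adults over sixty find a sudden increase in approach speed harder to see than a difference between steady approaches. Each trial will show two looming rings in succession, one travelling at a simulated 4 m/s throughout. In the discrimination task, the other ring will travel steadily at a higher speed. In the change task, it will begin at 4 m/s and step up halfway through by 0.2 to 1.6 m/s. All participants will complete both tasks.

Data of this kind arise when an observer forms noisy estimates of speed in two intervals and chooses between them, becoming more accurate as the speeds separate. Comparing tasks therefore requires that separation to be measured in the same way. When a step straddles the comparison speed evenly, its size is double the difference between intervals, and using it inflates an equally sensitive observer's threshold by a factor of about 1.4 to 2. Such designs call for end speed minus comparison speed.

Here the changing ring begins at 4 m/s, which is the comparison speed. A step of 0.8 m/s ends 0.8 m/s above the other ring, so the two measures are the same number and nothing needs halving.

We will fit accuracy against step size in the change task, and against test speed minus 4 m/s in the discrimination task. We will read each participant's thresholds at 75% correct and estimate the ratio of change to discrimination thresholds with a 95% confidence interval. We will report the full step as usual, and conclude that change is harder if the interval lies wholly above 1.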